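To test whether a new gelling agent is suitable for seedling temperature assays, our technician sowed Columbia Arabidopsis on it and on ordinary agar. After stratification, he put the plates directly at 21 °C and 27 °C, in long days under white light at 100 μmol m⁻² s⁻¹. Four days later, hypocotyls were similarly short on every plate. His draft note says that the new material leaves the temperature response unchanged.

The note is premature, because the agar controls had almost no response to lose. CRY1 hides it when seedlings germinate warm in bright long days. He should set light, timing and photoperiod jointly, using about 10 μmol m⁻² s⁻¹ from germination, or 100 with four cool days before four at the test temperatures. Bright eight-hour days can also work. Substituting cry1 is no universal fix, as it responds proportionally less than wild type in those first two regimes. Once agar controls respond strongly, he can compare percent increases between the gels.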